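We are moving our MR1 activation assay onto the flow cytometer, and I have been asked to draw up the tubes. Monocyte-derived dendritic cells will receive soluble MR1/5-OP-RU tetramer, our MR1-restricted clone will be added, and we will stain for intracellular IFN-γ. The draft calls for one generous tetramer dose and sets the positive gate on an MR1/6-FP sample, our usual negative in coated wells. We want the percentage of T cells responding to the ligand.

The gate worries me most. If the 6-FP sample contains activated cells, I will either draw the boundary too high or define a real response as zero. Its record in coated wells only covers direct recognition. Once dendritic cells can take it up, concentrated 6-FP tetramer may stimulate, and that would happen in the culture before any instrument reads it. The evidence is limited to a single clone, so I must find the onset for ours.

I will set the gate on T cells cultured with dendritic cells and no tetramer. Both tetramers get the same dilution series, starting well under 0.1 pM and ending at the draft dose, with dendritic cells in every tube. Plotting percent positive separately for each reagent will reveal whether the control lifts at its upper end.

The final protocol gets a concentration on the rising part of the 5-OP-RU curve at which 6-FP still matches the untreated coculture. If the control does lift, I will record where, then follow up with anti-MR1 versus isotype and tubes lacking dendritic cells.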